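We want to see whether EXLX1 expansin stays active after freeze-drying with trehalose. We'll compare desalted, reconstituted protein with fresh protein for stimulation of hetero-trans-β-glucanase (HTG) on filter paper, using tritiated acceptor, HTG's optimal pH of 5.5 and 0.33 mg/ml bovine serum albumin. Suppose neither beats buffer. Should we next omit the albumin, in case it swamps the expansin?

Best answer: Notice that your conditions maximise the reporter's activity, while you need its sensitivity to an additive. These can peak in different places, leaving even a positive control silent.

Fresh EXLX1 does fall almost silent at pH 5.5, for unexplained reasons, so that result would say nothing about drying. Removing albumin could then mislead you further, because any protein, including ruined expansin, might raise the counts.

Keep the albumin, since real stimulation survives even a 1250-fold excess, and change the pH. Expect most stimulation at 4.5 and some at 6 to 6.8. Test fresh expansin against buffer at 4.5, 5.5, 6 and 6.8 in triplicate, and choose the largest reproducible blank-corrected ratio. Validate a fresh-protein dose curve there, and read your dried sample against it in the same run.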